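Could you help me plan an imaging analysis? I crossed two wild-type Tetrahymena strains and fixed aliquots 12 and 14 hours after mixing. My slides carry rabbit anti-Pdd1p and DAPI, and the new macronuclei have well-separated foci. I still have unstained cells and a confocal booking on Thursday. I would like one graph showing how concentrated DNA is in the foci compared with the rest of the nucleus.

A quick graph of your DAPI values would show depletion where there is probably enrichment. These foci are faint with DAPI yet bright with anti-DNA antibody, so build Thursday's session around that antibody.

1. Stain your spare cells with a mouse antibody that recognizes double-stranded DNA regardless of sequence, alongside your existing labels. Propidium iodide is no guaranteed shortcut, since nobody knows why DAPI fails here.
2. Adjust permeabilization and antibody dilution until the contrast stops changing. Bright rims alone may mean incomplete penetration.
3. Check that DNase removes the signal, RNase spares it, and omitting the DNA antibody leaves its channel dark.
4. Trace foci from Pdd1p in single sections. For each DNA label, use the same regions to calculate (focus mean − background) / (nucleoplasm mean − background).
5. On parallel slides, perform fluorescence in situ hybridization for a repeated eliminated element, then immunostain Pdd1p to confirm that this DNA lies inside.

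Graph both ratios, expecting the antibody above 1 and DAPI below. Label the axis "relative staining," because the underlying evidence is qualitative and this assay is uncalibrated.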